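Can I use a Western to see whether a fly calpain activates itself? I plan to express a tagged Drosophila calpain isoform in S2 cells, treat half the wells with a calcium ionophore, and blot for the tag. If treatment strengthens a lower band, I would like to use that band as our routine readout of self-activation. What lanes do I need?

Best answer: Add lanes for an active-site mutant of that exact isoform in S2 cells, with and without ionophore. Change the catalytic cysteine to serine and confirm it by sequencing. This removes the protein's own activity while leaving it available for other enzymes to cut.

Treated versus untreated wild type only tells you that the band responds to treatment. An overexpressed calpain can be fragmented without any activity of its own, as happens with the calpain-3 variant hMp84 in human melanoma cells. Whether your fly isoform behaves that way is unsettled, so treat the band's origin as open.

Transfect empty vector, wild type and mutant in parallel. Harvest at the same time, keeping attached and floating cells as separate samples. Run them on one gel, check loading, and compare full-length protein and fragments.

A band exclusive to wild type depends on its activity, although it could arise indirectly, for example through cell death. Adopt the lower band only if it is missing from the treated mutant at comparable expression, and call it a readout of activity-dependent cleavage.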